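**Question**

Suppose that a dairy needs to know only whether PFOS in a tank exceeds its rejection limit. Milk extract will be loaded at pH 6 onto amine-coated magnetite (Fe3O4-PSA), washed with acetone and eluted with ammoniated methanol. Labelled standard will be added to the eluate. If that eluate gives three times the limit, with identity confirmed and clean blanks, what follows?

**Model answer**

A wash goes unmeasured, and discards can carry off the very thing being assessed, as deleting a brain scan's jerkiest frames understates head motion. Indeed, unlike weak anion-exchange cartridges, these particles release long-chain PFAS into plain acetone within 30 seconds. The basic eluate probably holds only a remainder, so measuring the full concentration would call for the acetone, packed without fluoropolymers.

However, that loss misleads a yes-or-no decision only if it pulls the reading below the limit. Washing cannot add PFOS, and standard added afterwards makes no correction for the loss. The result is a lower bound that already exceeds the limit. Report the exceedance and reject the tank.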